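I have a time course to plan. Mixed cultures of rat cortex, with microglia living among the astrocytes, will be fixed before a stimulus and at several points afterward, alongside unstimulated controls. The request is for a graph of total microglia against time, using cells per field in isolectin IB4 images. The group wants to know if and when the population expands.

A quick IB4 graph could show expansion where the same cells had only rounded up. The lectin is bright on round microglia but misses ramified ones in these cultures, so a change of shape brings uncounted cells into view. I will stain for CD11b or Iba1, which cover both forms, and count all positive cells in random fields at each time. IB4 totals would first have to match Iba1 cell for cell, with and without the stimulus. I will plot antibody counts as the total and label the lectin curve as round cells.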